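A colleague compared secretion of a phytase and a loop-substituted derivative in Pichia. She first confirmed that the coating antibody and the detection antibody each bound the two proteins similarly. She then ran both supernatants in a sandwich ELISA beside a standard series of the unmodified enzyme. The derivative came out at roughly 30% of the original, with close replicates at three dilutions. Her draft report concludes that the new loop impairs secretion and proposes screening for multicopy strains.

Calibrate the derivative against purified derivative before keeping that conclusion or starting the screen. Her checks show precision and binding by individual antibodies. They leave open whether equal amounts of the two captured proteins give equal signal. The coating antibody might distort a remote epitope in one of them, or glycosylation might obstruct it. Neither cause is established here, but a steady severalfold bias would pass every check she ran.

She should prepare both enzymes from the same Pichia process and assign concentrations by A280. Serial dilutions in spent medium from an empty-vector strain belong together on one plate, with four-parameter logistic fits checked for parallelism. The derivative's reading on the original curve, divided by its assigned concentration, gives its response factor.

If that factor is stable across the series, she can divide her earlier readings by it. Otherwise she must remeasure against the matched curve. Recovery should then be confirmed with about five known additions over several days. Until then, the report can claim only a lower ELISA signal.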